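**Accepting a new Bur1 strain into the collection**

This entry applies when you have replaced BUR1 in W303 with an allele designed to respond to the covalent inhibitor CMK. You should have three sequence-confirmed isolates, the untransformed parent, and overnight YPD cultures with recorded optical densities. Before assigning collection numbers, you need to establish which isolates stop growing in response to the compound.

Make this decision from dilute spots on CMK agar. A growth curve can wrongly reject a good isolate, because cells in broth begin recovering about one cell cycle after a dose. Plates can block growth for days, probably because a few cells share a large drug reservoir.

1. **Prepare 10 µM CMK plates.** Add 250 µL of 10 mM stock in DMSO to 250 mL of YPD agar cooled for pouring. Make matching 0.1% DMSO plates to control for the solvent.
2. **Spot dilute cells.** Bring all cultures to the same density and place threefold dilutions of each isolate beside the parent on both media. Extend the series to single colonies, since crowded spots conceal differences.
3. **Grow at 30°C.** Photograph daily until control colonies are distinct, usually two to three days, so that slow growth is not mistaken for none.
4. **Record colony size and the last dilution with growth.** Judge each isolate against itself on DMSO, because sensitizing mutations can reduce kinase abundance or activity. Bur1 is essential, so accept isolates that grow on DMSO but barely or not at all on CMK, provided the parent is unaffected. Resolve borderline cases with a range of concentrations in agar.
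5. **Confirm the target early.** Immunoblot log-phase cells before and 15 minutes after adding 20 µM CMK. Probe the phosphorylated Rpb1 linker, which reports Bur1 more specifically than serine 2 of the C-terminal repeats. Continue sampling to 90 minutes to locate recovery.
6. **Verify any longer liquid treatment.** Try redosing isolate and parent every 20–30 minutes, and blot to check that inhibition persists.

Experience varies between laboratories, and the evidence covers only a few kinases and one inhibitor. Sensitized Kin28, for example, arrests well in broth. Check the behavior yourself, and run both formats for any new kinase or compound.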